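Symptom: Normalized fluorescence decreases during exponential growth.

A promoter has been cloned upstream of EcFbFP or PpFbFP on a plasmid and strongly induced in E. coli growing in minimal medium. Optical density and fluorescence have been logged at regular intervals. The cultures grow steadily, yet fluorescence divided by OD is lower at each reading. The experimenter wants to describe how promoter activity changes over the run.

Likely cause: Under these conditions, both reporters can lose signal per biomass while the promoter stays steady, more so on glycerol than on glucose. Degradation accounts for part of this. New protein may also stay dark for lack of flavin mononucleotide, although that is unproven. The ratio alone therefore cannot establish a shutdown.

Remedy: The first two steps matter most.

1. Replace the reporter with iLOV. The better flavin loading of purified EcFbFP does not make it more faithful in cells, and a degradation tag will not cure the drift.

2. Make a YFP or GFP version with an identical promoter, vector, and host. Grow the constructs side by side with aeration, which YFP and GFP require. Use your intended carbon source and several inducer levels, such as 0.01 to 10 mM IPTG.

3. Measure flavin reporters at 450 nm excitation and 495 nm emission. Define c as fluorescence/OD minus that of nonexpressing cells. This correction matters because iLOV has about one-eighth the brightness of EGFP.

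4. For each culture, find where ln(OD) rises linearly, perhaps OD 0.4 to 0.8, and fit the growth rate μ. Slower growth reveals burden, which can be substantial with PpFbFP. Normal growth does not clear EcFbFP.

5. Fit the slope s of ln(c) against time. Net fluorescence production per biomass equals c(μ + s). A slope near zero means steady state, one near −μ means no net production, and anything steeper requires loss beyond dilution.

6. Credit a trend to the promoter only when YFP or GFP shows it too. Otherwise, run Western blots on equal biomass from three exponential-phase times. Fading bands suggest degradation or reduced synthesis, while constant bands with fading fluorescence suggest incomplete flavin loading. Change reporters or move to conditions where the profiles agree.

Limits: The evidence covers one strain, few promoters, and about one doubling without long pre-induction. EcFbFP can work well in rich medium. Check iLOV against mRNA before using it quantitatively without oxygen.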